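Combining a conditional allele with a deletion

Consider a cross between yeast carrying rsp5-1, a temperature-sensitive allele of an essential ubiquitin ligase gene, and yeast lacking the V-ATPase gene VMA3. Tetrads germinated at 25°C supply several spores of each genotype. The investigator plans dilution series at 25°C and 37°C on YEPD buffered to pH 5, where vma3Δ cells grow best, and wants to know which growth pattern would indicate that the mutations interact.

A temperature is restrictive only on a particular medium. Although rsp5-1 fails at 37°C on ordinary YEPD, it grows at that temperature on YEPD buffered to pH 5. The severe defect is expected instead in rsp5-1 vma3Δ. An investigator who requires the single mutant to fail would therefore discard an informative plate.

First, plate rsp5-1 and wild type with and without buffer at both temperatures. Mutant growth at 37°C that depends on the buffer establishes suppression, whereas growth on both media calls the strain or incubator into question. Next, confirm the vma3Δ spores by their poor growth at pH 7.5, and spot all four genotypes together at pH 5. With fitness W measured relative to wild type on the same plate, independence predicts:

W(double) ≈ W(rsp5-1) × W(vma3Δ)

A substantial shortfall indicates an interaction. Suppression makes this test possible, since no strain can fall below a prediction of zero.

The phosphatase allele glc7-12 behaves similarly, but the evidence is qualitative and the mechanism is unknown. Other alleles need their own comparison of media.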